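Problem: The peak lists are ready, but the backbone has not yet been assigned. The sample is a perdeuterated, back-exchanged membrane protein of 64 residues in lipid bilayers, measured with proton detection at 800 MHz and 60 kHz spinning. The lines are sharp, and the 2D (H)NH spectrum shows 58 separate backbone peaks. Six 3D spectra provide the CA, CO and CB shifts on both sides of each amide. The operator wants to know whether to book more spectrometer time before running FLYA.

Diagnosis: No further booking is needed at this stage. The six standard spectra tend to fall short for proteins approaching 280 residues. In those proteins, many amides coincide, so the software cannot tell which carbons belong together, and each carbon shift matches several possible neighbors. Automation may then place only about a quarter of the sequence, which justifies planning a 4D CO/CA pair or a 3D nitrogen-linking pair from the beginning.

This protein has 64 residues and gives 58 separate peaks. Nearly every amide therefore identifies its own set of carbons, and few residues compete for each link. Ordinary carbon matching is the right approach.

Action:

1. Confirm that referencing agrees across (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH. Remove noise peaks and obvious artifacts from the lists.

2. Make sure that all six experiments are defined in the FLYA library, and load the lists with the protein sequence.

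3. Set the matching tolerances to 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen.

4. Perform ten runs, using a population of 50 and 15,000 iterations.

5. Keep the shifts on which at least eight runs agree. Count a residue only if it has at least two assigned backbone atoms and belongs to a stretch of two or more such residues.

6. Inspect every stretch in the spectra, confirming that the CA, CO and CB shifts match from one residue to the next. Runs can agree on an incorrect answer.

7. Extend the confirmed stretches by hand.

If a few gaps remain, check whether those residues give any signal. Mobile termini and amides that did not back-exchange can be invisible, and adding a dimension will not bring them back. Prolines also interrupt the chain because they have no amide proton.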